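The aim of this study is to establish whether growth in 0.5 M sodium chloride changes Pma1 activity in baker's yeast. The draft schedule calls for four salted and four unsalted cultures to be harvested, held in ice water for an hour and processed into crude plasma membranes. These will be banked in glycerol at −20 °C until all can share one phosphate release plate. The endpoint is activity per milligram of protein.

The natural first choice is to compare vanadate-sensitive rates in the banked samples, but those rates may be entirely oligomycin-sensitive background. An hour without glucose costs roughly 80% of Pma1 activity, and frozen storage halves the rest despite glycerol.

We will therefore omit the water hold and assay each preparation on the day it is made. Pma1 activity will be the decrease caused by 400 µM vanadate minus the decrease caused by 40 µM oligomycin in parallel wells. Values within replicate scatter will count as undetectable. Because storage losses are poorly established across conditions, we will also retest one preparation after freezing.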